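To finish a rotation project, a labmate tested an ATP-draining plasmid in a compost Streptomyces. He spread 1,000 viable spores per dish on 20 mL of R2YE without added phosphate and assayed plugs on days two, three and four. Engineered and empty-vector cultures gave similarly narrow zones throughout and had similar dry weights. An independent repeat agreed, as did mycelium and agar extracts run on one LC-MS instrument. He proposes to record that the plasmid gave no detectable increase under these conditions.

Inhibition zones form when antibiotic diffuses out of a plug and stops the indicator growing, so they reflect whatever prompted the culture to produce it. On a crowded plate, at around 10⁵ spores, the prompt can be the crowding itself, probably acting through nutrient exhaustion. The control then becomes active and can hide the benefit of an ATP drain. Laboratories have had mixed experience of this, so check each case by looking at the inoculum and the control's zones.

Here the inoculum was 1,000 spores, and the control's zones stayed narrow on all three days. There was plenty of room for an increase to show, and no reason to repeat the work with sparser plates.

The ordinary reading therefore holds. The medium had no extra phosphate to repress production, growth was comparable, and the chemistry agreed with the bioassay. He should report the diameters and their variation together with the spore count, medium and sampling times. His conclusion can go into the record as written, limited to this plasmid, host and set of conditions.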